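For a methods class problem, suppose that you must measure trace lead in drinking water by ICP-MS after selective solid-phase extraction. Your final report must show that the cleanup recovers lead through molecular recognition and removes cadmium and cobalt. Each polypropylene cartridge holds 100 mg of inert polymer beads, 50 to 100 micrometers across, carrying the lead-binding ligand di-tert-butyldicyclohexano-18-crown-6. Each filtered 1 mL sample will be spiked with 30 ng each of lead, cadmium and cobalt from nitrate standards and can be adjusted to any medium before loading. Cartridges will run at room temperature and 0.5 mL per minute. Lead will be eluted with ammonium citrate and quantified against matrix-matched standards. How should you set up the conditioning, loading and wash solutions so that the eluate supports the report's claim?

My starting point is nitric acid, because this crown ether binds lead in its cavity and extracts it with nitrate counterions, while cadmium and cobalt are barely retained. But could I get a lead-only eluate without any recognition?

Near neutral pH, I could. Lead hydrolyzes, forms carbonate species and sticks to surfaces more readily than the other two metals, and at 30 ng even nominally inert beads and plastic might hold much of it. Citrate would then release it, mimicking success. Molar acid suppresses that adsorption, so I want acid throughout conditioning, loading and washing.

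Would any acid do? Hydrochloric acid creates chloro complexes of cadmium and lead, adding another possible basis for separation. Nitric acid largely avoids this, and the inert support has no ion-exchange groups.

Could real binding go unseen? A water wash would remove the nitrate supporting extraction and might release lead early, while very concentrated acid also weakens retention. About 1 M avoids both. Potassium and strontium can compete for the crown, but 1 mL of drinking water should hold far too little to matter. Matrix-matched standards already address signal suppression by citrate.

I would therefore condition with 5 mL of 1 M trace-metal-grade nitric acid, load the sample adjusted to 1 M nitric acid, and wash with 5 mL of the same acid, all at 0.5 mL per minute. I would then elute with enough ammonium citrate to overcome the residual acid.

Because the report claims a mechanism, I would run ligand-free beads identically, expecting lead to pass straight through. I would also measure all three metals in the flow-through, wash and eluate, subtracting an unspiked sample, so that native or contaminating lead cannot pass for recovery.

I expect nearly all the lead in the eluate, with cadmium and cobalt in the flow-through and wash. I am confident of that selectivity, though somewhat less sure of complete elution.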